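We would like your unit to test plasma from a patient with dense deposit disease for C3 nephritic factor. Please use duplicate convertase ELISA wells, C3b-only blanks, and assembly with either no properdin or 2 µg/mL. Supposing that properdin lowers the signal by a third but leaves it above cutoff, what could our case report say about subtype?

One dose gives one point on a response curve, and curves of different steepness can all lie above a threshold there. Neither passing that threshold nor falling somewhat tells you what happens to activity at natural concentrations.

Your dose is below circulating properdin. Antibodies inhibited by properdin, probably through competition, commonly remain positive at it, while independent ones also lose some signal. Calling yours independent could therefore credit it with activity that it lacks in whole serum.

A positive result with properdin would justify only the binding values and "subtype undetermined". Send serum too, and we will measure convertase stabilization with and without properdin blockade. Independence requires activity in both, while activity only under blockade indicates inhibition. We will support the assignment by titrating properdin at zero, 0.5–4 µg/mL and higher, and comparing the half-maximal inhibitory concentration with our functionally typed references.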